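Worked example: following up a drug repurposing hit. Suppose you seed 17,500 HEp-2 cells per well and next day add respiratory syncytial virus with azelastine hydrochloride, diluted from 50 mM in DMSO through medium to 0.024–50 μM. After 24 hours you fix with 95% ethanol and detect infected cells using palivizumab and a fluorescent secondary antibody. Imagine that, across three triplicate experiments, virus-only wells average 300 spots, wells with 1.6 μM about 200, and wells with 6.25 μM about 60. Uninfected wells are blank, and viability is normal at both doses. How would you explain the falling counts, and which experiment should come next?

If this hit later proved false, I'd look first at what the virus-only wells didn't contain, namely DMSO, which rises with the drug. From a 50 mM stock, however, 1.6 µM carries about 0.003% DMSO and 6.25 µM about 0.013%. The solvent would have to suppress infection by 80% at roughly an eighth of the routinely tolerated 0.1%. That is very unlikely, although a matched vehicle is easy to include next time.

I'd then work back to detection, since blank uninfected wells cannot reveal infected cells that went uncounted. Azelastine might mask the palivizumab epitope on F protein, or loosen cells so that they wash off. But ethanol fixation and washing should remove most of this small molecule before the antibody arrives, making masking improbable. Detachment would need to remove four fifths of the infected cells, which fits poorly with normal viability and would usually be visible. Reduced F expression could also push cells below the counting threshold, but that would most likely reflect inhibited infection too.

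The likeliest explanation is therefore real antiviral activity in these cells, with about 33% inhibition at 1.6 µM and 80% at 6.25 µM, giving a rough EC50 of 2.5 µM. At 24 hours you are mostly counting first-round infections, and because the drug was present throughout, it could be acting on the virion, on entry or on subsequent viral gene expression. Nothing here implicates the histamine H1 receptor specifically.

I'd do a time-of-addition experiment next, at about 6 µM. Compare cell pretreatment followed by washout, virus pretreatment followed by dilution to an inactive drug level, drug during adsorption only, and addition at intervals after entry. Bear in mind that azelastine accumulates in cells and may wash out slowly. Loss of activity with delayed addition would point to an early step, while retained activity would point to one after entry.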